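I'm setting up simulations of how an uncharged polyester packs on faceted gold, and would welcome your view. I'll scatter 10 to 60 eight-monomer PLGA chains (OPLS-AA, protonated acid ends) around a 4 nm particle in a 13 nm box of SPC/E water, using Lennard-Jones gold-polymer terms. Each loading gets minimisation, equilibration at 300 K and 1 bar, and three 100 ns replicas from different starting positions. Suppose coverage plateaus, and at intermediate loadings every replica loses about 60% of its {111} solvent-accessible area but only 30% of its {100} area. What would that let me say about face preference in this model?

Let's start with what these tools assume. OPLS-AA was built around organic liquids, and Lennard-Jones gold suits adsorption dominated by dispersion and packing, without chemical bonding or strong image charges. Our short, neutral polyester fits reasonably well, having neither thiols nor ionic groups.

We might worry that real acid ends ionise at physiological pH. That would increase solubility and could shift adsorption, so it matters when extrapolating to a buffer. But we are asking about a deliberately uncharged model, and the same chains meet both faces. Protonation sets the scope of our result without invalidating the comparison.

Could geometry or accidental sticking explain it? The {111} faces probably offer more area, but we are comparing fractional losses, so indiscriminate deposition should give similar percentages. A few trapped chains could skew one run, but are unlikely to produce the same twofold difference across independent starts and several loadings. Edge atoms weigh more on small {100} facets, so their assignment could shift the percentages, though probably not erase that gap. Slow desorption does mean that 100 ns need not establish equilibrium populations.

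We can therefore say that, in this model and on this timescale, neutral PLGA preferentially covers {111}, with about twice the fractional coverage of {100} at intermediate loading. That is the informative range, because crowding can obscure a preference near the plateau. The preference includes competition with water and this particle's facet geometry, so the factor of two should be reported as a coverage ratio rather than a ratio of binding constants.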